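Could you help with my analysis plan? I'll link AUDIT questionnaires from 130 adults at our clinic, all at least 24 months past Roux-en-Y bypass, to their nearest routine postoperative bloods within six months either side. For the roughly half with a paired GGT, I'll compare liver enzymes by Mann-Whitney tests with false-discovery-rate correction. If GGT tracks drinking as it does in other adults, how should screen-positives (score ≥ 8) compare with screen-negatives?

Sustained drinking raises GGT, and an AUDIT score of 8 or more picks out heavier drinkers. The questionnaire covers the past year, so bloods within six months are a reasonable match, although changes in drinking will blur the difference somewhat.

Could using only the half with a paired GGT mislead you? To erase or reverse the association, inclusion would have to depend strongly on both drinking and GGT, for instance if non-drinkers were tested mainly for suspected liver disease. These are routine follow-up bloods, so availability mostly reflects scheduling and attendance. Heavier drinkers may attend less, but that would thin the positive group and perhaps narrow the gap without turning it around.

You'll have about 65 patients, so if roughly a quarter screen positive, you'll be comparing about 16 with 49. A modest difference could miss significance after correction, so report medians, interquartile ranges and the Hodges–Lehmann shift with its confidence interval.

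**Screen-positives should have higher GGT**, with a higher median and mean rank, considerable overlap between groups, and many values still within the reference range.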